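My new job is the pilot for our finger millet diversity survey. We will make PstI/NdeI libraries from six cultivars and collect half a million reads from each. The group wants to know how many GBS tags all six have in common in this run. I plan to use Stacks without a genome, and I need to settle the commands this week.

This crop and enzyme pair make me pause, because some finger millet PstI/NdeI libraries lose shared tags at the cstacks step. Where that happens, the better merge is to label each sample's consensus sequences, pool them and put them through ustacks again with -m 1.

What sets off that loss, though, is high depth, beginning at around a million reads per sample. Mine will have half that. The other setting I know to be troublesome is a diverse collection spanning several species, and these are six cultivars of one crop. I have no reason to expect an artificial FASTQ file to change my answer.

Do I need to collapse tags that are 98% identical or closer? That step keeps SNPs from being hidden when reads are aligned to the tags. I am only counting tags, so it is not needed for this job.

I will run ustacks per cultivar, merge with cstacks, match with sstacks, and give the group the number of tags present in all six.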